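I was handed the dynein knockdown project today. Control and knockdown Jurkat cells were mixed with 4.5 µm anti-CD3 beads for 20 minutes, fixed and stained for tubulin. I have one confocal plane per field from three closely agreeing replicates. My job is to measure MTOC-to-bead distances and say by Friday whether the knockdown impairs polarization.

A short distance only means polarization if the bead is outside, and Jurkat cells can swallow these beads efficiently. Ignoring the nucleus, chance puts the MTOC within 2 µm of an external bead's surface about 3–5% of the time, but 20–40% for a bead just inside. A knockdown that reduced uptake could therefore look defective in all three replicates.

My single planes cannot settle this. On Friday I will report proximity only, naming engulfment as an alternative explanation.

The real answer needs a flat surface. I will coat glass with anti-mouse IgG, bind mouse anti-CD3 to the cells on ice, and plate them for 15 minutes at 37°C. After fixing and staining with phalloidin and rabbit anti-tubulin, I will take z-stacks of random fields and score every cell, at least 70 per condition. Polarized will mean centered and at the glass in both xz and yz.

The evidence for uptake is qualitative, so I will also count it in actin-stained stacks. Only if it proves rare will I keep using beads.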